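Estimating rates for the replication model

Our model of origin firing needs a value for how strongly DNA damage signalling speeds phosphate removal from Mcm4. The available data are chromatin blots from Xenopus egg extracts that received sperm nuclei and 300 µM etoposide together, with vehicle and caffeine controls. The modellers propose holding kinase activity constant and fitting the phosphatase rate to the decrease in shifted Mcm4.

That fit would overstate the checkpoint's effect. Etoposide present during decondensation traps topoisomerase II, stunts nuclei and lowers bound Cdc7 independently of the checkpoint. The decrease probably requires this kinase shortage as well as dephosphorylation.

1. Collect new data, adding etoposide about 30 minutes after sperm at 23 °C, once microscopy shows nuclei. This protects Cdc7 recruitment and matters most.
2. Check additions at 0, 15 and 30 minutes, with and without 5 mM caffeine, at matched harvest times. The timing evidence is qualitative, and other groups' findings are mixed.
3. Measure nuclear size, topoisomerase II, Cdc7, PP1 and checkpoint activation, because the model assumes signalling with an unchanged kinase supply.
4. Add 50 µM PHA-767491 to late-treated and control reactions at 60 minutes, then sample over three minutes. Blocking Cdc7 reveals dephosphorylation that its excess activity normally hides.
5. Halve each Mcm4 band horizontally and calculate 100 × upper / total, which corrects for loading. Fit these decays, using the caffeine samples to identify the checkpoint's share.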